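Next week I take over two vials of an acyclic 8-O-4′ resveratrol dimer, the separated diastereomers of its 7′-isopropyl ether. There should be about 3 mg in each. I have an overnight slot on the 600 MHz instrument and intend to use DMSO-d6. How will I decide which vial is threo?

I must compare C-7′ and C-8′ in identically acquired and referenced carbon spectra. By literature precedent, threo is downfield at both, by about 0.5 and 1 ppm respectively. The larger-coupling rule would mislead me, since both isomers give about 6–7 Hz in DMSO-d6 and isopropyl ethers run slightly higher in erythro. I'll also check for a larger threo coupling in acetone-d6, where these ethers might separate. The downfield vial gets the threo label, which stays in pencil unless acetone agrees.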